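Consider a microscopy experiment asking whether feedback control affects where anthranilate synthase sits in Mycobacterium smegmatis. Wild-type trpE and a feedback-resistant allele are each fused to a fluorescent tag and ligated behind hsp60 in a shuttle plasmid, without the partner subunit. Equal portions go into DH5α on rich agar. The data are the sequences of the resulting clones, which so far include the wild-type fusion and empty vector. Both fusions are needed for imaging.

Expected correct colonies equal correct molecules × uptake probability × host survival probability. Parallel ligations should roughly share the first two factors. However, DH5α expresses hsp60 constructs, so unregulated TrpE may push survival to zero, even on rich agar without its partner. Further picking then yields nothing.

It follows that the host must change. Desalt the variant ligation, electroporate it into M. smegmatis, and verify colonies there by junction PCR and sequencing of promoter-plus-insert amplicons. Toxicity is inferred from sparse evidence, so recovering an intact, active fusion is your check on this extrapolation.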